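An assay overlooks real positives whenever its signal demands something beyond the property being tested.

In fruit flies, a fluorescent reporter placed inside a native gene is meant to mark cells in which DNA has recombined. Some cell types stay dark despite receiving everything needed to switch it on, possibly because they silence the surrounding gene. Counting bright cells could then understate recombination.

In kidney tubules grown on chips, injury is often judged by a marker, KIM-1, in the outflow. Cells must both make and shed it, and some compounds kill without raising it, possibly by reducing shedding. The mechanisms differ, but neither blank tells us which requirement failed.

Exercise.

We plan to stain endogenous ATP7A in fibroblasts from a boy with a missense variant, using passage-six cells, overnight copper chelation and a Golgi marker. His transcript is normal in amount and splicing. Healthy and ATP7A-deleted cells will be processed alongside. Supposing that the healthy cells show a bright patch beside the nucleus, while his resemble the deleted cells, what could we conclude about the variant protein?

Solution. Having ATP7A corresponds to having recombined or been injured. The additional demand, like reporter expression or marker shedding, is concentration in the trans-Golgi network. Spread through the cell, even wild-type protein is barely visible. The healthy control shows only that concentrated protein can be detected, so calling the variant degraded could invent a loss that never occurred.

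We could conclude only that there is no detectable Golgi pool. With normal RNA, suspect failed Golgi localisation before degradation, a preference specific to ATP7A and based on few lines. Run a Western blot of all three cultures. A normal band means that the protein is present but fails to concentrate. A weak band suggests instability, in which case compare cells grown at 30 °C and 37 °C on one blot. More protein at 30 °C would support a folding defect.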